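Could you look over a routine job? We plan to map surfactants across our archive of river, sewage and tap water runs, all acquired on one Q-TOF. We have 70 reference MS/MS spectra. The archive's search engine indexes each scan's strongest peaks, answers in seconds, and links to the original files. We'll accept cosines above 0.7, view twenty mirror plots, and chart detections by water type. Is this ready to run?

Look at what the engine actually sees: an abridged copy of each measurement. Two abridgements can agree even when the originals differ, probably because the disagreement lies in what was cut. In your archive, an unrelated compound could share a surfactant's strongest fragments while its other peaks go unexamined. Detections would run high, and you might report a surfactant in tap water that never reaches it. Indexed lipid searches can overcount roughly tenfold. For your engine and compounds this is only a suspicion, but twenty mirror plots could not clean up the table if it proved right.

So add a step before charting. Draw a random subset of hits, pull the original scans, and recompute their cosines from the complete peak lists, pairing peaks one-to-one within 0.02 Da and keeping unpaired peaks in the denominator. If the engine really scores raw spectra, the numbers should agree and you can proceed. Otherwise its score only nominates candidates. Rescore every hit, record the surviving fraction for each surfactant, and chart only those with a raw cosine above 0.7 and at least three matched ions.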